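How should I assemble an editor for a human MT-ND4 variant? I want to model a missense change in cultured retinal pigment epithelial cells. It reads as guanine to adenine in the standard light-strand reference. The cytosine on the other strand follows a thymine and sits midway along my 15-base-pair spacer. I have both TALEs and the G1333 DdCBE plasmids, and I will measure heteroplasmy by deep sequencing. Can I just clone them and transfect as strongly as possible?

**Best answer:** Decide which TALE gets which half first, because that influences which strand is edited. An arbitrary choice can make a perfectly good site look poor.

Your cytosine is on the heavy strand. Fuse G1333-C to the TALE recognizing the opposite, light strand, and fuse G1333-N to the heavy-strand TALE. This default comes from one mouse cell line, so verify it in your human cells by building the swapped pair and sequencing sorted cells from both after a week. Don't assume it extends to G1397 or to targets at the spacer's edge.

Strong expression also has a cost, since it can raise editing across the mitochondrial genome to several times background. Average the cytosine-to-thymine frequency over non-target positions and divide by the untreated average. If that is high, add a hammerhead ribozyme between the stop codon and polyadenylation signal, express both monomers through T2A, or do both. Less editor can bring you close to background, though your variant's level may drop too. Cloning both halves together may require bacterially expressed DddIA.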